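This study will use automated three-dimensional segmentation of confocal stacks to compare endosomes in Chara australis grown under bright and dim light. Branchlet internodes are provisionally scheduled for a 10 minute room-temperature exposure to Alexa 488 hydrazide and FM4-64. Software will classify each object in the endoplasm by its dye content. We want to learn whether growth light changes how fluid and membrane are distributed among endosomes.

The provisional exposure will be replaced as the main labelling condition. In these cells, a short warm pulse leaves more than 40% of Alexa-positive endosomes without detectable FM4-64, although FM4-64 marks more structures overall. Software would report that pattern as a distinct population. The schedule below double-labels more than 90% of Alexa-positive endosomes.

1. We will load cells from both light regimes with 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together for 45 minutes on ice. We will then wash them and chase for 40 minutes at room temperature. This step matters most. The chase is required because cytoplasmic Alexa puncta appear only after warming.

2. Since our question concerns single-labelled objects, further cells from each regime will receive the same mixture at room temperature for either 10 or 45 minutes. All groups will share the same wash, 40 minute chase and acquisition settings.

3. We will segment each channel independently, using fixed detection thresholds and one matching rule. Each cell will yield counts of double-labelled, Alexa-only and FM4-64-only objects.

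4. The main outcome per cell will be the double-labelled count divided by the sum of the double-labelled and Alexa-only counts. Intensity correlation will be reported separately, as it can remain moderate when nearly every Alexa punctum contains both dyes.

5. We will compare the two warm loads to assess loading time, and the two 45 minute loads to assess temperature. Whether the ice itself helps is unsettled, because longer loading and chasing may just lift dim FM4-64 puncta above the threshold.

6. We will compare light regimes within each loading condition. Chilling may alter traffic, so high overlap afterwards will not be taken to exclude sorting.

We will base the primary comparison on the cold-loaded cells, and make no claim of sorting from a difference confined to the short pulse.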